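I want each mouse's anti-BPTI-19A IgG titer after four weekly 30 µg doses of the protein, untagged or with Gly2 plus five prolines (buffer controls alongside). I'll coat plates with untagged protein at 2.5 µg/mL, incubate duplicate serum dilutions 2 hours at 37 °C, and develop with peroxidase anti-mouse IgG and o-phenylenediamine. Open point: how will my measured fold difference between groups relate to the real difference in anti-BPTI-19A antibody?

The obvious reading is that the measured fold difference will track the real one. Both groups' sera meet the same antigen at the same coating density, with the same incubation and detection, so those factors largely cancel in the ratio of titers.

What could undo this is antibody against the tag. Mice given the proline version might make IgG that recognizes Gly2-Pro5 or its junction with the protein, and an untagged coat would miss most of it. That would matter if I wanted the total response to everything injected. My question, however, is about antibody to BPTI-19A, and antibody that binds only the tag falls outside that quantity. Coating with untagged protein counts the epitopes that the two immunogens share. Coating each group's plates with its own immunogen would make the comparison worse, by adding tag antibodies to one side and possibly changing how much protein adsorbs.

For the untagged coat to undercount the antibodies I care about, the tag would have to reshape the protein so that they no longer recognized the parent. Seven residues on the end of a small, disulfide-stabilized fold are unlikely to do that. Even then, the assay would correctly report how much of the response binds BPTI-19A itself.

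The straightforward reading holds, and I will keep the untagged coat. I will fit each mouse's dilution series, read titers at one common cutoff above the buffer-control background, and spread both groups across the plates. The fold difference is the ratio of geometric mean titers, with a confidence interval from the log titers, counting each mouse once after averaging its duplicates. Any titer below the first dilution will be reported as a bound. As with any titer, the figure reflects both the amount and the avidity of IgG, and it should be a fair estimate of the real difference in anti-BPTI-19A binding activity.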